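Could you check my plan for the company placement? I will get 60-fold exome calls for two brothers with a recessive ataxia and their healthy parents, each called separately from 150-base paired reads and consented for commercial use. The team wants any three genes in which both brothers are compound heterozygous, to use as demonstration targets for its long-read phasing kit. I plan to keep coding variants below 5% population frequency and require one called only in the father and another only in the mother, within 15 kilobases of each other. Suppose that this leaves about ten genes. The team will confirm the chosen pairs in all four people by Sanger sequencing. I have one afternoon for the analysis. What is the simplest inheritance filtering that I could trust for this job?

I start with what establishes phase. If a brother is heterozygous for two variants, one carried only by his father and the other only by his mother, they lie on opposite copies of the gene, barring rare events. I need that same pair in both brothers.

My main doubt comes from the separate calling. A variant missing from a parent's file could mean poor coverage rather than a reference genotype, so a pair could look informative when it isn't. At 60-fold depth, that should be uncommon at coding sites called well in three relatives. More decisively, Sanger sequencing in all four people will test exactly those genotypes. A missed parental allele would cost one candidate, and there are spares, so joint recalling would buy little.

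Could reads from a related gene create a false variant? Occasionally, but paired 150-base reads limit that, and locus-specific Sanger confirmation should expose it. Could I miss real pairs? Certainly, but the team wants any three, so completeness doesn't matter.

I also wonder about the 5% threshold, which would be loose for finding the cause of the ataxia. These targets only need known phase, however, and harmless variants serve just as well. Nor do the short reads need to span 15 kilobases, because the parents supply the phase.

So I would keep your filter as it stands. Take passing coding calls below 5% that are heterozygous in both brothers, and retain same-gene pairs within 15 kilobases with one variant called only in the father and the other only in the mother. Send three for the planned confirmation, replacing any failure from the remainder.

I expect most of the ten or so genes to hold up, and I am highly confident that an afternoon's filtering will give you three usable targets.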